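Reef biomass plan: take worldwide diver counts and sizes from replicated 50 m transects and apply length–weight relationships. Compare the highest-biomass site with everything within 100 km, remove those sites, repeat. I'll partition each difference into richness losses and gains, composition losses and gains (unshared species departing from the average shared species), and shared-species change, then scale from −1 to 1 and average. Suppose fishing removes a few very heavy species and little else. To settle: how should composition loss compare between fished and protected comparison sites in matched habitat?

The reference is chosen for its high biomass, so it may hold unusually heavy species by chance, making composition loss negative even without fishing. However, fished and protected sites in a group share that reference, so its selection should not create a contrast between them. Protected sites will generally retain the heavy species, placing any shortfall in the shared-species term. At fished sites those species are absent, and each contributed far more reference biomass than the average shared species. Richness loss counts only an average contribution for each, leaving the large excess to composition. Composition loss should therefore be more negative at fished sites, with only slightly greater richness loss.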